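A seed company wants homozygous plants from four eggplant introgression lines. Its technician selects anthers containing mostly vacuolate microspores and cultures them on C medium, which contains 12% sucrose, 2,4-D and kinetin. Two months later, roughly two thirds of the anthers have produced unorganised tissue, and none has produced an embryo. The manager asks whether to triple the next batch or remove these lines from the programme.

**1. Correctly staged anthers gave only callus, all on one medium. What does that suggest?**
The medium may be favouring callus in genotypes capable of forming embryos.

**2. Which of the manager's options is justified?**
Neither is justified yet. Tripling the batch would probably multiply callus, while dropping the lines could waste usable material.

**3. What should come first?**
Compare C medium with auxin-free, half-strength MS containing 1.5% sucrose and 2 mg/L zeatin riboside, counting embryos and callus separately. Direct embryos can develop within a month, although the evidence is narrow and each line needs testing.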